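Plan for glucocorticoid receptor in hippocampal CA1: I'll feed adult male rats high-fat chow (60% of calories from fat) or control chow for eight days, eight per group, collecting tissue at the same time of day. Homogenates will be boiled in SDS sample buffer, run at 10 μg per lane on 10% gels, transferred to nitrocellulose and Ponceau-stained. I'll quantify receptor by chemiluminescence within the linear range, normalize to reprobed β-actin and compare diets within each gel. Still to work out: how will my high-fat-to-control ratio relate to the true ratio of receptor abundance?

Let's start with what is in a lane. In 10 μg of hippocampal protein, we have very roughly 0.1 to 1 ng of receptor and a few hundred nanograms of actin. A band covering about 0.05 cm² of nitrocellulose can bind roughly 4 μg, so membrane capacity is comfortable. Receptor, at about 95 kDa, may transfer less completely than actin at 42 kDa, but a similar fractional loss in both diets cancels within a gel.

Actin is hundreds to thousands of times more abundant, so its antibody binding or light output could plateau while the receptor signal remains linear. What would that do? Suppose receptor truly falls to 0.70 of control and actin is completely saturated. We divide both groups by nearly the same number and still get 0.70. We lose the correction for loading errors, perhaps 10% per lane, but with eight rats per group those contribute only about 5% uncertainty to the ratio. Bias would require one diet to be consistently overloaded, which equal protein loading makes unlikely and Ponceau would reveal.

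Could diet move the denominator itself? Actin would have to rise by 25% to turn unchanged receptor into a ratio of 0.80. That is a large change in a major structural protein after eight days of feeding. Shifts between monomer and filament are more plausible, but SDS extracts both. Likewise, corticosterone can move receptor into nuclei within minutes, but boiling whole homogenate recovers both the nuclear and cytoplasmic pools.

So we should expect our ratio to track the true ratio of total CA1 receptor per unit protein, with no substantial built-in compression or inflation. A true 0.70 should read near 0.70, give or take roughly 0.1 once animal variation is included. We can proceed as planned, using the Ponceau image to corroborate the actin normalization.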